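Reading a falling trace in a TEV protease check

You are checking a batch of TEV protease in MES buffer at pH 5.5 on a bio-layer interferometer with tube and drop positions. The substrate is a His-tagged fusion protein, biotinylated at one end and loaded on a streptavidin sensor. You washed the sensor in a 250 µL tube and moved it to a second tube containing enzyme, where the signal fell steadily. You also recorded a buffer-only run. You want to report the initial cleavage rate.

Use the tube data as usual. Fit the early linear decline, calculate −Δsignal/Δtime in nm/s, and subtract the buffer-only rate.

Tubes become misleading when a His tag holds the substrate on Ni-NTA near pH 5.5. Acid weakens that attachment, and escaping protein mimics cleavage, so the final wash and digestion then belong in 4 µL drops, where net loss essentially stops. Your substrate is held by biotin and streptavidin, which stay tightly bound at this pH. Its His tag plays no part in capture, so there is no reason to change vessels.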